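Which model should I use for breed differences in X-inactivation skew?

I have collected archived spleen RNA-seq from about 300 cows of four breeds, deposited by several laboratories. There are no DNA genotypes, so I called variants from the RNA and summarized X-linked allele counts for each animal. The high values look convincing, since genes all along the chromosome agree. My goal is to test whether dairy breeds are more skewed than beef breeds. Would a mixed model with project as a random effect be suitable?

It may be, but first establish that your response variable measures inactivation. Some archived samples have unequal allele expression on autosomes as well, which neither reference-bias filtering nor agreement among X genes rules out. The cause is unsettled, although pooling, contamination and chimerism are candidates. If such samples cluster in one breed, they can create a breed effect that a project term will not reliably remove.

Build the input as follows.

1. Correct mapping bias, demand ten reads for each allele, and retain only the best-covered SNP in each gene. Remove sites whose reference fraction, averaged over cows, is below 0.40 or above 0.60.

2. Mask pseudoautosomal and escape regions. You can locate them in cows provisionally at 0.70 or higher, as megabase bins averaging under about 0.65. Reduce both numbers if few cows are skewed.

3. Turn each reference fraction r into x = max(r, 1 − r). For cows with ten or more SNPs, maximize the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), constraining μ to 0.5–1.

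4. Now add the control that matters most. For every cow, call, filter and fit the two autosomes nearest the X in assembly length, without changing any threshold. Check that typical values in your collection are 0.50–0.60.

5. Remove the cow if either autosome gives 0.60 or more. Plot the two against each other and against the X. Three high values point to a sample-wide effect. One high autosome suggests some other allelic effect that could also involve the X, so it still disqualifies her.

6. For the cows that remain, treat μ as the approximate fraction of cells sharing an active X of unknown parentage, and compare breeds on that.

This screen is empirical and cannot catch X-specific artifacts. X estimates under 0.60 are hard to separate from balance, and highly inbred animals are unsuitable. You will also miss almost complete skew, because heterozygous sites then appear homozygous in RNA. Finding those cows takes DNA genotypes.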